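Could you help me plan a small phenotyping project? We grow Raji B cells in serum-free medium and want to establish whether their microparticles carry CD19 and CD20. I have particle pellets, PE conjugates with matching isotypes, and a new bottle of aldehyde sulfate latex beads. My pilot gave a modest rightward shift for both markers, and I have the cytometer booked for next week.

Your most useful addition is microparticles from cells lacking both markers. An antibody can cling to membranes more than its isotype does, so your pilot shifts could occur without either antigen.

1. Confirm that two other lines, such as Jurkat and THP-1, lack CD19 and CD20. Harvest their particles exactly as you do for Raji.
2. Try each filtered, titrated antibody on particle-free beads blocked with glycine plus 5% bovine serum albumin. Experience with blocking differs between labs.
3. If those beads stay fluorescent, try labelling first. Stain about 15 µg of particle protein in 100 µl for 15 minutes, then wash at 20,000 × g for one hour. Resuspend in 1 ml, add 1 µl of beads overnight at 4°C, and wash at 300 × g. Carry antibody alone through too, since aggregates may pellet.
4. Whichever order you adopt, stain equal amounts of Raji and negative particles from one antibody mix.
5. Subtract negative from Raji fluorescence. Accept a marker only when that gap repeatedly exceeds the scatter among negative preparations. Otherwise, write that no specific staining was detected, which does not prove absence.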